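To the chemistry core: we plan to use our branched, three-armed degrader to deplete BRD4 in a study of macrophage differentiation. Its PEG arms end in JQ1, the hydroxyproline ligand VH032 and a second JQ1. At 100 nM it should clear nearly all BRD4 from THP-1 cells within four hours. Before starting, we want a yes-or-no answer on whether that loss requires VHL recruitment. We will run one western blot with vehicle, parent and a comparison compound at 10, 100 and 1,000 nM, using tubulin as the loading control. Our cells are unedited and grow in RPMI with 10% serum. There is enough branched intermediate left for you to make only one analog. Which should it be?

You have one analog to spend, and it must remove VHL recruitment while changing as little else as possible. So consider what each part of the parent contributes.

The two JQ1 ends capture BRD4, but they also inhibit it, and together they may grip both bromodomains tightly. That could change transcription and perhaps BRD4 abundance without any ligase. The comparison compound should therefore keep both. Inactivating one leaves a possible degrader, while inactivating both only tests whether BRD4 binding matters.

VH032 recruits the ligase, but it also contributes bulk and polarity, as do the PEG arms. Cutting it off could alter cell entry and serum binding. Inverting the hydroxyl-bearing carbon of its hydroxyproline largely abolishes VHL binding while preserving the mass and functional groups.

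Could that epimer mislead you? It might enter cells somewhat differently, but your highest dose is ten times the expected working dose, which should cover a modest difference. Residual VHL binding should be too weak to reproduce nearly complete loss at 100 nM. The parent may degrade less well at 1,000 nM as the binding partners saturate separately, but the lower doses cover that. VH032 can also stabilize HIF, though generally at much higher concentrations, and tubulin is unlikely to shift much in four hours.

The vehicle and serum are shared across lanes, so neither should create a difference. Lysis deserves a little more thought. JQ1 releases BRD4 from chromatin, so a gentle buffer could recover different fractions from treated and untreated cells, making redistribution look like a change in amount.

Make the cis-hydroxyproline epimer of the VH032 arm, with both active JQ1 ends and the linker unchanged. Run the blot as planned, lysing whole cells in SDS so that chromatin-bound protein is counted. If the parent clears BRD4 and the epimer leaves it intact, your answer is yes, whereas comparable loss with both means no. I am very confident that this is the right analog, and I expect a yes, although only the blot can establish that.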